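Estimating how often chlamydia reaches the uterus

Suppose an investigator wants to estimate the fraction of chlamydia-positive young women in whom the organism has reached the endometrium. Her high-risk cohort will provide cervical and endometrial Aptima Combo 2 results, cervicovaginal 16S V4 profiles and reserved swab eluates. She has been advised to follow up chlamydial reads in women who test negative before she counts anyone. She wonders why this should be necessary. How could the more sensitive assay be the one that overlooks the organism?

The reason is unsettled. In general, a nucleic acid amplification test (NAAT) depends on sampling as well as on its detection limit, and the share of negative results that are false rises with prevalence. Neither principle establishes why these particular women are missed.

What happens is clearer. In cohorts like hers, some NAAT-negative women with chlamydial reads have Chlamydia trachomatis DNA in a separate specimen, which cross-talk between sequencing libraries cannot produce. Where most participants are infected, about a tenth of the negatives can change groups, a proportion drawn from very few cases. The DNA need not signify active infection, since it could remain after clearance or recent exposure. Discarding the reads would nevertheless leave DNA-positive women out of the fraction she wants to estimate.

The procedure is as follows.

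1. Tabulate cervical and endometrial NAAT results, and set aside equivocal cases.
2. Assign the V4 variants with a reference that resolves C. trachomatis. RDP trainset 18 is suitable, whereas vSpeciateDB fails to name it with confidence.
3. Identify all NAAT-negative women whose profiles contain the organism.
4. Extract DNA from their reserved cervical or endometrial eluates and perform chlamydial 16S rDNA qPCR in triplicate. The correction depends on this material being separate from the sequenced swab.
5. Count confirmed women as positive. The remainder retain their NAAT label and a note of the discrepancy. Never reverse a positive NAAT for lack of reads, since cervicovaginal sequencing misses around 40% of infections.
6. Determine endometrial status separately, because confirmation at the cervix does not establish what is in the uterus.

She should keep a confirmed woman whose endometrial status is unresolved in the overall positive group, omitting her only from upper-tract analyses. She should then divide the number of endometrium-positive women by the number of positive women with resolved endometrial status, including those newly confirmed by qPCR.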